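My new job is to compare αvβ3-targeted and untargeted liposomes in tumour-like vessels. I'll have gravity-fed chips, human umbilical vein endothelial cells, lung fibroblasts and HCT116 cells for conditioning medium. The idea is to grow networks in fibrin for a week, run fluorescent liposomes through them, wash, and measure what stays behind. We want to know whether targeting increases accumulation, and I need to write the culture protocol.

I want plenty of target, but the liposomes have to reach it. In plates, αvβ3 almost triples at one-third conditioned medium and goes on rising with dose. Chasing that signal would take me to one-half or beyond, where networks become extreme in shape and can't be counted on to perfuse. At two-thirds, cultures often peel from the chamber walls too. Those observations come without failure rates, so I'll check them on my own chips, with one-third as the default.

1. I'll condition 20 mL of DMEM with 10% serum for five days, starting from about a million HCT116 cells.

2. I'll seed the endothelial cells and fibroblasts in fibrin made from 7.5 mg/mL fibrinogen.

3. After 24 hours in complete EGM-2, I'll drop VEGF and FGF. One-third works on this schedule, and continued supplementation makes controls look rounded and somewhat conditioned, at least by eye. Whether withdrawal helps perfusion is an open question, so I'll pilot both schedules.

4. From 48 hours, a few chips each will get zero, one-third or one-half conditioned medium, or one-half cell-free DMEM with serum. The remaining supplements will stay at their usual final strength.

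5. On day seven I'll perfuse dextran and measure diameters. Unconditioned vessels should be smooth, continuous and open, and one-third vessels should be open and about 50% wider.

6. If unconditioned chips perfuse badly, I'll try continued VEGF and FGF first. If they're fine but one-third fails, I'll lower the fraction. If they're fine but the cell-free control fails, I'll try conditioning in endothelial medium.

Both liposome formulations will then go into matched chips at the dose that reshapes vessels and perfuses reliably, even if a stronger one offers more αvβ3.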